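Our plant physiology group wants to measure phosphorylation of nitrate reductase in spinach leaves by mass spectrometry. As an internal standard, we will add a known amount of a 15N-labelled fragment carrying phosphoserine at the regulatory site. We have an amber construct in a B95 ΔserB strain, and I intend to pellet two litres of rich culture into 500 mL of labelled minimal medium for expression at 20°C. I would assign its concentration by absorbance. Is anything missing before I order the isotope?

Order complete labelled medium, enough for the entire culture, and drop the pelleting step. B95 cells have no release factor 1 to terminate at amber codons. Under your proposed conditions, they can make plenty of fragment with a normal amino acid replacing phosphoserine in up to nine molecules out of ten. Absorbance counts them all, so you could overestimate the leaf phosphopeptide as much as tenfold.

Raise a starter from fresh cotransformants in buffered, non-inducing glucose medium until its OD600 is 3–8. Add 1 mL to each 100 mL of labelled Celtone complete, which also provides the serine this strain requires. Grow at 37°C to an OD600 near 0.7, add IPTG to 1 mM and continue warm.

This approach has not been established for every site. Use an unlabelled trial at 25, 30 and 37°C to find the best-phosphorylated soluble product, sampling after several hours and overnight.

Even a good standard will be only about 80–90% modified. Measure the shifted proportion on Phos-tag against unmodified fragment, verify the residue by mass spectrometry and multiply your absorbance-based concentration by that proportion.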